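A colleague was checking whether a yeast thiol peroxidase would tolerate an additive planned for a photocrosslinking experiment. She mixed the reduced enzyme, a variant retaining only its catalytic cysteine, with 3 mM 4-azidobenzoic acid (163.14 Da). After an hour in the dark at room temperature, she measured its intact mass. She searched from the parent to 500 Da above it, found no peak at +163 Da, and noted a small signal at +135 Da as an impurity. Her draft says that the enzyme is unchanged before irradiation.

Calling the enzyme unchanged would discard a likely product and overlook another outside the search range. Darkness prevents photolysis, but a highly reactive thiol can still attack a millimolar aryl azide within the hour. The resulting sulfenamide has lost nitrogen, so its shift here is 163.14 − 28.01 = +135.13 Da. That matches her supposed impurity.

She should reopen the data and include masses below the parent, looking for sulfur loss at −32.06 Da and separating it from dehydroalanine at −34.08 Da. The small size of the adduct peak is no reassurance yet, because the lighter species may be adduct that fragmented during measurement. Lowering the source energy will test this, as fragmentation would show itself by the adduct gaining at the other peak's expense.

The chemistry has little direct support beyond one protein cysteine and one azidocoumarin, so her assignment remains provisional. She should verify that neither shift appears with vehicle or with previously alkylated enzyme, then sample the dark incubation at several times before reporting how much enzyme stays intact.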